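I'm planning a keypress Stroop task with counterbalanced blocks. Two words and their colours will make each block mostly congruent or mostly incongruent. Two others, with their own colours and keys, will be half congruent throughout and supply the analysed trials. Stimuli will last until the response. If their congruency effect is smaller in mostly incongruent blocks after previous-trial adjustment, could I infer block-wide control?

**Best answer:** You are comparing conditions on a derived score, which misleads if another contributor differs between them. In dopamine transporter scans, for instance, template scaling makes small-headed people's binding read high.

The Stroop counterpart is that a word retrieves its last response, even from several trials earlier. For that to mimic control, response matches must favour congruent trials more in one block type. With biased words they do, and can produce the whole interaction despite previous-trial adjustment. Results across labs are mixed, so check this whenever you analyse biased words.

Your analysed words, though, are half congruent everywhere. Their chance of a match is one half for both trial types in both blocks, so the benefit cancels. Fit your planned model to those words, and read the interaction as support for block-wide control.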